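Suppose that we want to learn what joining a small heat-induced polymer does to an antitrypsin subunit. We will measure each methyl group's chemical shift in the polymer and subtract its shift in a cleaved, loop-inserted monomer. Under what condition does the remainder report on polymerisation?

Each shift reflects the shared loop-inserted fold plus whatever is peculiar to that sample:

δ(polymer) = δ(fold) + linkage effect.

δ(monomer) = δ(fold) + cut effect.

Subtraction therefore gives the linkage effect minus the cut effect, and isolates linkage only when the latter is negligible. Cutting at P5–P4 with Glu-C leaves remainders reaching a few tenths of a ppm near sheet A's base. Cutting at P1–P1′ with chymotrypsin leaves almost none. The polymer is unchanged, so those remainders belong to the cut. Hence we subtract purified chymotrypsin-cleaved monomer, accepting that some protein is forfeited as covalent complex.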